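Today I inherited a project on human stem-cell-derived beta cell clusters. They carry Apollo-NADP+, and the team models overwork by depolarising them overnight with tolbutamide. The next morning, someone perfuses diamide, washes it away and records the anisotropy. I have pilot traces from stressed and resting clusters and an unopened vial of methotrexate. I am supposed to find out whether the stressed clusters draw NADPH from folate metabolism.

Putting methotrexate in overnight would be convenient, but it might block NAD kinase too. The enlarged NADP+ pool I hope to catch unreduced could then never develop. I will preserve the overnight stress and dose just one hour before imaging.

My main comparison with vehicle will be final anisotropy minus baseline, because folate inhibition can leave recovery incomplete at an unchanged half-time. The schedule is unproven for these cells and this stressor, so I will pilot late and continuous dosing side by side. Only NADP pool measurements could back up my kinase explanation.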